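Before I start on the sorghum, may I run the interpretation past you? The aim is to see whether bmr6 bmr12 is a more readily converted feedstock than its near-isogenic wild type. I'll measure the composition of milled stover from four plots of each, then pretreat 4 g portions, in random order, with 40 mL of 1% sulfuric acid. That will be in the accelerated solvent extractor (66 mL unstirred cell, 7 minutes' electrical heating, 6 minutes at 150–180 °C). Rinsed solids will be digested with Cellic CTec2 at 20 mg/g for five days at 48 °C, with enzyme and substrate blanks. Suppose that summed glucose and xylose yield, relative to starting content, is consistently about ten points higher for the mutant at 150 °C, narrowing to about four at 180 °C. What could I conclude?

Your yields are relative to each sample's starting content, so the mutant cannot win simply by containing more carbohydrate. The accounting does need to include the pretreatment liquor and rinse, with oligomers, since much of the xylose leaves there. Sorghum's soluble sugars and starch also need consistent treatment in numerator and denominator. They would have to differ by several percent of dry mass to explain ten points, and your composition analysis can expose that.

The unstirred cell and short heating period mean that the biomass may lag behind the set temperature. However, both genotypes have the same mass, liquid volume and programme, in random order. Lag would shift the effective severity for both and is very unlikely to favour one consistently.

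The narrowing at 180 °C could partly reflect xylose degradation, which might penalise the more accessible material. That could affect the exact four-point gap, and furfural in the liquor would indicate its scale. The main explanation is probably that harsher pretreatment opens up the wild type while the mutant approaches its ceiling. Neither effect undermines the advantage at 150 °C.

You could conclude that bmr6 bmr12 stover is more readily converted than its near-isogenic wild type under this dilute-acid and enzyme protocol, with the greatest benefit at mild severity. That fits reduced, altered lignin, though it doesn't isolate the mechanism. If the mutant matches the wild type's best yield at a lower temperature, you can also claim a reduced pretreatment requirement. Sugar per tonne or hectare additionally depends on composition and biomass yield.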